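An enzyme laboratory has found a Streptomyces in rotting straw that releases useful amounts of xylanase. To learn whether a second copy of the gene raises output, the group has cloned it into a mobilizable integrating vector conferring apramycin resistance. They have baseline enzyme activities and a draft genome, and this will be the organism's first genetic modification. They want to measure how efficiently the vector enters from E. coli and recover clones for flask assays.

A colony is counted only if transfer succeeds on the agar, the DNA survives and integrates, and someone recognizes the result. Each requirement dictates part of the design.

Agar comes first because it can reduce recovery to nothing despite good growth. Relying solely on standard soy flour mannitol (SFM) could therefore make every other adjustment uninformative. DNA survival requires a nonmethylating donor only if the recipient restricts methylated DNA; otherwise S17-1 may be upwards of ten times as productive. Recognition fails when added salts leave exconjugants glossy and sporeless. Support for particular rankings is limited, so compare directly.

1. Prepare casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.
2. Grow the strain on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Harvest the best sporulating culture.
3. Pour both casein starch and SFM for mating, plus ISP4 if it gave better sporulation, all with 10 mM MgCl₂. Sporulation is no guarantee of transfer.
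4. Give spores ten minutes at 50 °C, then two hours in broth at 37 °C.
5. On every medium, cross 10⁷ and 10⁸ spores with 10⁷–10⁸ washed cells of S17-1 and, separately, ET12567/pUZ8002. Include vector-free donor controls, which should yield nothing resistant.
6. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at levels checked for the strain, for example 50 µg/mL each over the full plate volume.
7. Retain plates for ten days or more. Restreak odd colonies under selection, omitting added magnesium and calcium.
8. Calculate frequency as exconjugants divided by recipient colony-forming units. Fewer spores can raise frequency while lowering counts, so use counts to choose conditions for obtaining clones.
9. Before assaying xylanase, amplify both junctions and verify that the empty attachment site is gone.

If spores disappoint, substitute unheated, homogenized young mycelium with 60 mM CaCl₂.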